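Can repetition make a band trustworthy? Blot leaf extract without reductant and you may repeatedly see what seems to be your protein joined to a partner. It can be nonspecific signal, probably on plentiful Rubisco at the same position. Why reduction removes it is unknown.

Or chromatograph a fungal extract and find a spot exactly where the hormone auxin runs. Another metabolite can land there on every plate, and you need something else, such as its staining colour, to tell. Both mistaken identities are perfectly repeatable.

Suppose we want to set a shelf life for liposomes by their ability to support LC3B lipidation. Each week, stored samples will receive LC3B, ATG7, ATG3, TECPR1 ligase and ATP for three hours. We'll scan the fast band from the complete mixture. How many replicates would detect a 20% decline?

That calculation assumes the band holds one substance. If two share it, averaging just measures their sum more precisely. Like the spot, our band could persist without the molecule we want, so spoiled liposomes might pass.

ATG7 and ATP generate soluble AMPylated LC3B regardless of liposomes, and it can co-migrate with lipidated LC3B-II. So first run a pilot with a 30-minute spin at 180,000 × g, checking lipid recovery and loading equal proportions of pellet and supernatant. Include a no-ATG3 control, since omitting ATP eliminates both species. Calculate the fast pellet band over total LC3B, and choose your replicate number from the variability of that ratio.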